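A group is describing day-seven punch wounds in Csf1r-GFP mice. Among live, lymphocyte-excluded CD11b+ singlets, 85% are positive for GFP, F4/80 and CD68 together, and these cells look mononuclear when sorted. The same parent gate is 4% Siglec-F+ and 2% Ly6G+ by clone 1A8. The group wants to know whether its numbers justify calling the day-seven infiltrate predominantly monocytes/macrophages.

Start with how a cell enters the count. The cytometer records any cell bearing the three markers, whatever its ancestry. In infected skin, that can include late-accumulating Ly6G+ cells that look mononuclear but are probably not monocyte-derived. When they are plentiful, agreement among the markers cannot establish macrophage identity.

Let P be the triple-positive share of the CD11b+ gate. It consists of a Ly6G− part, M, and a Ly6G+ part, X, so M = P − X.

Let G be the total Ly6G+ share of the same gate. Because X must lie between zero and G, it follows that:

P − G ≤ M ≤ P.

The possible error from these cells is therefore no larger than G. Here G is 2%, measured with a Ly6G-specific clone. Even if every such cell carried all three markers, M would be 85% − 2% = 83%. Subtracting all the Siglec-F+ cells as possible eosinophils would still leave 79%.

Ly6G+ cells are too scarce to alter the ordinary reading. The group should go ahead and describe this day-seven infiltrate as predominantly monocytes/macrophages.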